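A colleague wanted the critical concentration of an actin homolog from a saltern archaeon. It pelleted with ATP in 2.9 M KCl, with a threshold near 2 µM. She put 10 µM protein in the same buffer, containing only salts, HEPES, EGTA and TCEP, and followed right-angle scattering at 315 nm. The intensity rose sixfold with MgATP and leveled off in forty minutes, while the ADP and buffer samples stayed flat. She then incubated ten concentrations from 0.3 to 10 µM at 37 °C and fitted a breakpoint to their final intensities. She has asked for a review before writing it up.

Her approach is sound, and she should keep her buffer as it is.

The worry with a haloarchaeal actin is that it can sediment with ATP in molar KCl and still scatter no more than its controls. In that case, a crowding agent such as PEG 8000, starting near 17.6%, can make assembly visible. Her protein, however, gave a sixfold rise in plain buffer, and only with ATP. She already has the signal that PEG would supply. Adding it could shift the threshold and bring KCl out of solution, with nothing gained.

She can finish in the ordinary way.

1. Confirm the stock concentration, since any error carries straight into the answer. A280 is suitable if the protein contains tryptophan. Otherwise, she should use a BCA assay.
2. Check that the series reached steady state by rereading a few samples later. Those just above the threshold matter most, because they may assemble more slowly than the 10 µM sample. If they are still rising, she should extend the incubation for the whole series.
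3. Subtract a protein-free blank containing the same buffer and MgATP, read at 90° and 315 nm with unchanged instrument settings.
4. Fit I = b + m·max(0, C − Cc). Here I is corrected intensity, C is total protein, b is the baseline, m is the slope above the break, and Cc is the critical concentration.
5. Make sure that several points lie on the flat portion and that the rising portion is straight. If the baseline is poorly covered, she should add more dilute samples.
6. Compare the breakpoint with the x-intercept of pelleted versus total protein. That intercept is safer than the supernatant concentration, which may keep climbing if some protein is inactive.

She should report both estimates as apparent critical concentrations, stating the salt, nucleotide and temperature.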